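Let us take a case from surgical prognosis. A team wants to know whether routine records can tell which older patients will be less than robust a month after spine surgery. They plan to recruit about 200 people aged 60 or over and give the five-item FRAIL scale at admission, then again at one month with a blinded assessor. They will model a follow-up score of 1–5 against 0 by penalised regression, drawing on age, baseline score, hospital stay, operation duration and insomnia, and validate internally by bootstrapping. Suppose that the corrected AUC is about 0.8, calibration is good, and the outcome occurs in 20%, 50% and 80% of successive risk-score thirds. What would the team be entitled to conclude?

Merging pre-frail with frail patients changes the question, but it cannot manufacture discrimination from an uninformative score. The split matches the stated aim of identifying anyone less than robust. It simply leaves open whether the model separates pre-frailty from frailty.

The operation also acts on the measuring instrument. Pain, analgesics and activity restrictions can affect the fatigue, stair-climbing and walking items, and one point is enough to count. Some positive outcomes will probably reflect convalescence. That would undermine a claim about lasting frailty, but not one about status at one month.

Using the same scale twice carries some predictability forward, especially through the stable illness item. This is legitimate prognostic information, although comparison with baseline score alone is needed to show that the other predictors add anything.

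With roughly 100 events for five predictors, penalisation and bootstrap correction, the team could conclude that the model predicts a one-month FRAIL score of at least 1 with good internally validated discrimination and calibration, separating groups at about 20%, 50% and 80% risk. Because it uses hospital stay, it applies at discharge. Use elsewhere needs external validation, and the result does not show that changing any predictor would prevent frailty.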